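Block the N-type calcium channels in a cortical neuron's dendrite, and calcium entry can go up. Those channels normally open potassium channels that end the voltage spike. Without them the spike lasts longer, and extra calcium comes in by other routes.

Now take honey. To learn how much of its antibacterial power comes from peroxide, you destroy the peroxide with catalase. But catalase can also weaken the effect of another ingredient, methylglyoxal, so peroxide gets too much credit. Each tool has altered a second contributor to the measurement. Keep that in mind as we turn to the kidney.

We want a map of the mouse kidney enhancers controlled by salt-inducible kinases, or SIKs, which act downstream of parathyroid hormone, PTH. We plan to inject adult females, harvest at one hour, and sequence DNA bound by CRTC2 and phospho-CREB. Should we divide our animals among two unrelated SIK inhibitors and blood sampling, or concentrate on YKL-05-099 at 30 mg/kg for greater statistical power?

Our map would be a subtraction, drug minus vehicle, and a subtraction collects every consequence of the drug, however many replicates you run. In the dendrite, the hidden contributor was the spike, and in honey it was methylglyoxal. Here it may be PTH itself. You couldn't deduce this, but YKL-05-099 can raise serum PTH, and probably through that, raise enhancer phospho-CREB severalfold. Our SIK map could include sites responding to the hormone's other branches.

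So take the first design. In an animal, inhibiting a downstream step can summon the upstream hormone. Laboratories differ on whether that happens with these drugs, so follow PTH and its opponent FGF23 from half an hour to a day, covering one and three hours. Use SK-124 as your second inhibitor, verifying that it recruits CRTC2 and leaves PTH steady. Include injected PTH, harvested at 30 minutes. Then mark effects shared by both inhibitors as probably on-target, and those shared only by PTH and the PTH-raising drug as probably hormonal.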